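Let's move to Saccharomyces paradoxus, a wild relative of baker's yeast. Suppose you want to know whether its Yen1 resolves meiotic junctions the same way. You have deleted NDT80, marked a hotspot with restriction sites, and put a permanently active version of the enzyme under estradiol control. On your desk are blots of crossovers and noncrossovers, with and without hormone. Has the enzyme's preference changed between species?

Those blots can't settle it. Deleting NDT80 holds cells in prophase, but you should expect breaks to keep coming, feeding young intermediates that mature into noncrossovers. Your enzyme probably cuts those too, although that is inferred. So it shrinks the very background you are about to subtract, and you could announce a crossover-specific enzyme that is really unbiased.

What you need is the right order of events. First, let junctions form normally, with Sgs1 present, until about 80–85% of cells are fully synapsed. Second, stop new breaks by giving 1 µg/mL rapamycin to a strain built for Rec104 anchor-away. Third, and this is the crucial part, wait until junctions, crossovers and noncrossovers hold steady. That takes about an hour in baker's yeast, but time it yourself in this species.

Only then do you take a baseline and add estradiol, leaving one portion uninduced to confirm the plateau. Four hours later, divide crossovers gained by noncrossovers gained. About one means no preference. And with a single hotspot, please don't build an evolutionary story on a small difference.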